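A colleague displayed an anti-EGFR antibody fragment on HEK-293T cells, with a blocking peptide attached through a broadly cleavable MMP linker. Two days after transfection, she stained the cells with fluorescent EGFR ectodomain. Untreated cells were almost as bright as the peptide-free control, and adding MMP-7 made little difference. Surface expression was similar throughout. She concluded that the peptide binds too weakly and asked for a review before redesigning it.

The redesign is premature, because the peptide may no longer be attached. HEK-293T expresses MMP-2 and MMP-11 along with membrane-anchored MMP-15, -16 and -17, and can activate such a construct almost completely. Simply adding marimastat would probably leave enough cleavage to make a good mask look poor. I recommend the following.

1. Substitute a length-matched linker for 3C protease, which the cells lack. If this version also stains without enzyme, the peptide does need work. If it stays dark, suspect host cleavage and continue.

2. Remove the source by obtaining or making a knockout of all five MMPs. This is the decisive step for complete masking. Electroporate Cas9 with three guides against each gene, sort single cells, and sequence all five loci in every candidate. Budget several weeks or longer.

3. Verify that the clone makes the peptide-free control as well as its parent does. Any cells used in a later readout should be knockouts too.

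4. Transfect at roughly 70% confluence, replace the medium with Opti-MEM at 24 hours, and collect at 48 hours.

5. If interim data are needed, titrate marimastat on parental cells from transfection onward. Take the lowest nontoxic dose at which background levels off, and wash it out immediately before a brief digestion. Expect masking to be partial.

6. Normalize staining to expression and compute leak = (undigested − mock)/(unmasked − mock). Success means leak comparable to the 3C construct and roughly unmasked staining after MMP-7.

7. Tag the peptide and run a western blot, detecting both tag and antibody fragment. A lower, untagged band in undigested cells reveals early cutting.

Support for this approach is narrow, and other groups have had mixed outcomes, so she should let steps 1, 6 and 7 decide for her construct. It is not known which MMP is responsible or whether every deletion is needed.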